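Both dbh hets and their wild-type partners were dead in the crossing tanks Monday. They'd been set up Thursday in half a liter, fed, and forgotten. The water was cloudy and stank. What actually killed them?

Most likely they died of fouled water, through a combination of low oxygen and ammonia. Half a liter has no filtration and little reserve, and over four days the uneaten food and feces would have fed a bacterial bloom that used up oxygen while ammonia accumulated and damaged their gills. Once one fish died, its decay would quickly have finished off the other. The wild types died too, so there's no reason to blame dbh.

You can't really separate the two causes now, because the carcasses themselves raise ammonia and cloud the water. Do check the weekend room temperature log, since small tanks follow the air quickly and heat worsens both problems.

Next time, feed on the rack, set up pairs in clean system water in the late afternoon, and put no food in the crossing tanks. Return the fish by about noon the next day. If they need a second night and your protocol allows it, change the water completely. Label each tank with your name and return date, set a phone alarm, and ask for the crossing shelf to be added to the daily checks, including weekends.

Report the deaths to the facility and disinfect the tanks and inserts. Then count your remaining hets, and if you're short, outcross one soon to secure the line.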